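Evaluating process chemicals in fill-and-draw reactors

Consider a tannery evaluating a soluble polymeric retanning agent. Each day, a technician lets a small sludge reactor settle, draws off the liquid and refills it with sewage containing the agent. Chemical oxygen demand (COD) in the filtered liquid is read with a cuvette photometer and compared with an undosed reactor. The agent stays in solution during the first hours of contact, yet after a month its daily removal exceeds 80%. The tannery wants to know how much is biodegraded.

Measure the oxygen that the sludge actually consumes, together with dissolved carbon loss in the same sealed vessels, before assigning any biodegradation value. Despite its name, filtered COD only describes oxidizable material remaining in the liquid. Anything retained on the solids counts as removed. Early solubility offers little reassurance, because a polymer's breakdown products may sorb even when the parent does not.

Begin with fresh sludge, aerated overnight and washed. Dilute it to 100–500 mg solids/L, and add 1 mg of test carbon for every 2.5–4 mg of solids. A much thinner inoculum would leave a low result open to the objection that there were too few organisms. Distribute the mixture among replicate bottles carrying pressure sensors and sodium hydroxide absorbers, alongside blanks, reference controls and toxicity controls. Each headspace must cover complete oxidation of the dose plus about 1–1.3 mg O₂ per mg solids, an estimate that the blanks should confirm.

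Determine dissolved organic carbon, incubate without light for 28 days at an unvarying 22–25 °C, and determine it again. A pressure fall ΔP in pascals, in a headspace of V cubic metres at T kelvin, corresponds to 32ΔPV/(8.314T) grams of oxygen. Percentage biodegradation equals 100 × (test uptake − blank uptake)/theoretical demand. For a poorly defined commercial agent, the dose's measured COD serves as the denominator.

A valid run has a reference reaching 60% by day 14, a replicate relative standard deviation within 20%, a final pH of 6.0–8.5 and blank consumption within 150 mg O₂/L. Excessive blanks call for lighter loading.

Oxygen decides the conclusion. Fully degradable substances typically reach about four-fifths of their theoretical demand, since some carbon becomes cells. Extensive removal paired with uptake far behind it and below 60% points to unmineralized material. Sorption remains an inference until residues are analysed and suspect monomers tested. The method lacks interlaboratory validation and cannot certify each constituent.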